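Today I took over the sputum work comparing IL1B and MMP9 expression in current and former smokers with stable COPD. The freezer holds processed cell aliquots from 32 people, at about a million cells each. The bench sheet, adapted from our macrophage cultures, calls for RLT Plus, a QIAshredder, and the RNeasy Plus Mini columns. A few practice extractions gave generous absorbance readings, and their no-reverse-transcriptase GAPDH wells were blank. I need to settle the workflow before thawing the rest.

The shredder is the only mechanical step on this sheet, and sputum contains bacteria. Shredding thins the lysate but is not designed to crack their walls, so their DNA probably stays enclosed and escapes removal. Those generous yields may be partly DNA, which blank human GAPDH wells cannot exclude. I do not want to chase it with rounds of DNase that damage the RNA.

I will replace shredding with a 5-minute vortex in 350–600 µL of RLT Plus, using mixed 0.5 and 1.0 mm ceramic beads. Our 3 mm glass beads would leave some DNA. Next I will spin for 1 minute at 12,000 × g, run the supernatant through the gDNA eliminator, and finish purifying the flow-through with no DNase. I am keeping this kit because beads with TRIzol would still need digestion.

Since this has been tested on few patients, I will try split samples both ways. After checking my polymerase without template, I will run universal bacterial PCR directly on the RNA and look for the band to vanish with beads.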